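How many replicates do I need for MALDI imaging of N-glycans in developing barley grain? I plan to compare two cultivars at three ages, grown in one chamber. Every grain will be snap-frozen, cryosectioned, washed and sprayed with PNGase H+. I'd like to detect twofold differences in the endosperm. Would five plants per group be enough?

**Best answer:** That depends on whether your target survives preparation and stays available to the enzyme. When processing removes or hides a molecule in every sample, replication only repeats the blank. Unfixed plant cryosections can give no N-glycans at all, probably because the glycoproteins leach out or become inaccessible on drying. For barley this is only a suspicion, and labs report mixed results, but you could end up calling the cultivars alike with nothing measured.

Make formalin-fixed, paraffin-embedded grain your default. Snap-freezing is fine if 24 hours in 10% formalin follows. Cut 7 µm sections, dewax, rehydrate, and steam in citraconic buffer near pH 3 for 30 minutes. Desiccate without a water exchange, to preserve the acidity that PNGase H+ needs. Check this against cryosections on spare grain, then calculate your replicate number from the variation between plants in the preparation that yields glycans.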